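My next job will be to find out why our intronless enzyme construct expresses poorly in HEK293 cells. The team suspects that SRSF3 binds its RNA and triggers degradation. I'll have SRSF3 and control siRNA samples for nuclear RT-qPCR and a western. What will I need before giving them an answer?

I'll need to know whether the decay machinery survives the knockdown. In HeLa cells, depleting SRSF3 also reduces the exosome adaptor NEXT, which could spare even a bound RNA indirectly. That isn't established for HEK293, so I'll look.

I'll probe for NEXT's RBM7, ZCCHC8 and MTR4, and quantify its substrate proEXT1 in nuclear RNA. Steady proteins and steady proEXT1 allow the ordinary reading, provided that silencing the exosome subunit RRP40 raises proEXT1. With anything else, I'll tell the team that direct and indirect explanations both stand until we separate them with NEXT intact.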